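A weaker total GSK3β band needn't mean a badly loaded blot. I've been reading that the inhibitor CHIR99021 can deplete this enzyme, for unknown reasons, so its phosphorylated fraction climbs even when the phosphorylated amount doesn't.

Likewise, yeast repair is scored as colonies from cut DNA over colonies from an intact circle. Circles bearing telomere repeats can fail in Pif1-deficient cells, probably because of those repeats, exaggerating repair. Each time, the experiment has reached its own standard.

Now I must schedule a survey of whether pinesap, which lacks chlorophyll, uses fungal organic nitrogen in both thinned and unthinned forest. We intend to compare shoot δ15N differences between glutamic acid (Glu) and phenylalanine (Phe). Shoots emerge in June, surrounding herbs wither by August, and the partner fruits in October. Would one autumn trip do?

One trip assumes that every shoot carries a dependable standard, with Phe serving like the enzyme total or the circle. But this standard rises, hiding the effect. Evidence is thin, but in such plants Phe ends up 11–20‰ above the fungus, probably through deamination, with Glu little altered. Both forests would yield apparently autotrophic pinesap, and the herbs I'd need would be gone.

I'll book two trips: June for young shoots and several autotrophs per replicate 2 × 2 m plot, and October for fungus. In each forest I'll test the amino acids separately, requiring clear enrichment of both over plot autotrophs, and more enrichment in Phe than Glu over the fungus.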